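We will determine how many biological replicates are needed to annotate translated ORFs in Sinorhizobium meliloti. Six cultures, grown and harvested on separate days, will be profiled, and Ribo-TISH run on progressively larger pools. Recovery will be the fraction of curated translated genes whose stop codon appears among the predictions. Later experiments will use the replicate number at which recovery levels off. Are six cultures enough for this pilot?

Reviewers commonly question whether replicates are independent, but separate cultures on separate days answer that.

My concern is that the stopping rule rests on a measure that partial success can satisfy. Such a measure levels off once most reachable targets have been touched, however little of each has been captured.

Ribo-TISH mainly reports short internal fragments on bacterial data, and those in frame terminate at the host gene's stop. Your curve could therefore reach a reassuring plateau while few genes have been called at close to their true length. You would fix the replicate number for the whole project on that basis, and still lack a usable annotation.

Whether six is enough can't be judged until recovery means more than a shared stop. Please redefine it as at least 70% reciprocal overlap between a coding region and one prediction on the same strand, keeping the stop as an additional condition if frame matters. Score the first library at 1%, 70% and 90% before growing the rest. If sensitivity collapses as the threshold rises, check the lost genes in a browser for nested fragments. Should they dominate, try DeepRibo or REPARATION before paying for more cultures. Then plot all three curves, and take the replicate number from the one at 70%.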